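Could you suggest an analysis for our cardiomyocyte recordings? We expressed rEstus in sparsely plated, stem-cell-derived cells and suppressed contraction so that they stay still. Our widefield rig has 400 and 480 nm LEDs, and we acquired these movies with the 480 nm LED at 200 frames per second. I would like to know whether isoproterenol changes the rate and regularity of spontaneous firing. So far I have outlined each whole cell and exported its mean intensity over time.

Your outlines are suitable, and you can work directly from the exported traces. Including the interior becomes a concern when people divide by a 400 nm image to estimate millivolts. Sensor in internal compartments can contribute heavily at that wavelength and make a cell seem depolarized. You recorded with the 480 nm LED and are timing events, so that error cannot enter your result. Averaging over the cell also collects plenty of photons, which helps at your frame rate.

1. Confirm that no outline catches membrane from another cell.
2. Skip roughly the opening second, when the sensor is still photoswitching.
3. Subtract a nearby cell-free background and normalize to a slowly varying baseline fitted between beats.
4. Invert the trace, because rEstus dims on depolarization.
5. Time each action potential at half its upstroke amplitude, and check several traces by eye.

Calculate beats per minute as 60 divided by the mean interval in seconds. For regularity, divide the standard deviation of the intervals by their mean. Compare both quantities between isoproterenol and vehicle.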